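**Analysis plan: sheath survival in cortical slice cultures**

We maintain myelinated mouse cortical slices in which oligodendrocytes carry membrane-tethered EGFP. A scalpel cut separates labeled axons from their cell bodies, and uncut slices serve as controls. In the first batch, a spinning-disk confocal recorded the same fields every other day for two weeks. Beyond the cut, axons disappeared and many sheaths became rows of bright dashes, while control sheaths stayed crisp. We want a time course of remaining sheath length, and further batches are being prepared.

The telling detail is that the dashes appear where axons have disappeared. Sheaths in that state can consist of bright pieces connected by membrane too thin and dim to register in a confocal stack. Adding up dashes would probably make myelin seem to vanish too quickly. Crisp controls and baseline normalization offer no protection, because the dimming develops later and only in affected sheaths.

We will therefore measure further batches as follows.

1. Every time point, including the one before cutting, will be acquired by two-photon excitation at 920 nm, with a 20×, 1.0 NA water objective and 1.5 µm z-steps.
2. Power, averaging, and detection threshold will be chosen on pilot sheaths whose axons are already gone, so that faint links rise above background.
3. We will select sheaths lying roughly in the imaging plane and register their saved baseline traces to later stacks using nearby landmarks.
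4. Tracing will use projections of about eight optical sections. Each apparent break will be examined section by section at raised contrast.
5. Dashes and their faint links will count as one sheath. Only retracted ends and signal-free stretches exceeding about 1.5 µm, a working cutoff, will be deducted.
6. We will plot 100 × current length / baseline length against days since the cut.

Support for this bias is qualitative and comes from living cortex viewed on different microscopes. Its size is unknown, including on our spinning disk. We will image degenerating and healthy sheaths on both instruments in a single session, taking any confocal shortfall restricted to degenerating sheaths as our estimate.

First-batch lengths will be reported separately as likely lower bounds, which can still show that sheaths outlive their axons. We will also state that two-photon imaging may itself miss the faintest membrane.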